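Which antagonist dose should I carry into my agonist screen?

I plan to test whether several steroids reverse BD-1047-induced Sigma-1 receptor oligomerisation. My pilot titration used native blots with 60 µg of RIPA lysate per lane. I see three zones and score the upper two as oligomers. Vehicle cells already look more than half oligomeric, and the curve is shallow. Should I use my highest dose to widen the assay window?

Recalculate the curve before choosing. Your top zone is probably non-specific, and counting it raises the baseline and flattens the response. This can happen with heavily loaded RIPA lysate even if the antibody looks clean by SDS-PAGE.

Run knockout and wild-type lysates natively at about 25 and 60 µg. Background should weaken at the lighter load, but persistence in the knockout is what identifies it. Keep only zones absent from the knockout, and check that three hours of BD-1047 on intact cells moves signal from the bottom (P) to the middle (O). Then replot O/(O + P) for each lane.

Choose a low dose that still stabilises oligomers, perhaps around 0.05 µM. Your highest dose could hide real agonists, since those with affinities near 100 nM may need a 100- to 1,000-fold excess. Compare steroid plus antagonist against antagonist alone, with PRE-084 as the positive control.

These doses rest on limited evidence, so titrate in your own cells. Confirm hits functionally, because concentrated steroids can also disturb membranes.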